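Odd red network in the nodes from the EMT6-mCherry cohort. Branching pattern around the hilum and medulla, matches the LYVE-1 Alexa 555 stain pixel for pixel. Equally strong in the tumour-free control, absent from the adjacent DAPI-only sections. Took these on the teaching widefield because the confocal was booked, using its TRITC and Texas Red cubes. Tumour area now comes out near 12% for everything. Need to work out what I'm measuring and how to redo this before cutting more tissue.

You're measuring LYVE-1-positive lymphatic sinuses. Alexa 555 emission spills into the Texas Red cube, so it appears as mCherry. The exact overlap, the equal signal in the tumour-free node and its absence from DAPI-only sections all agree. Discard the 12% figures, which say nothing about tumour burden.

You can get most of the way without cutting anything:

1. Image the existing DAPI-only sections with the Texas Red cube. These give you mCherry without Alexa 555. Set the threshold on the tumour-free node and reset the exposure, as mCherry may be much dimmer than the antibody signal.
2. Check a section of primary tumour, if you have one, to confirm that mCherry survived processing. Without that, a dark node doesn't prove the absence of tumour.
3. Image the stained tumour-free node through both cubes. It has no mCherry, so it serves as your Alexa 555-only control and shows the size of the spillover.
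4. If you need the double-stained slides, try spectral unmixing on the confocal, using that control and an mCherry-only section as references. Simple subtraction is unreliable here, because mCherry also shows in TRITC.

For new sections, move LYVE-1 to Alexa 647, provided the microscope has a Cy5 cube and a suitable camera. Otherwise use Alexa 488, which separates well from mCherry but has more tissue autofluorescence. If native mCherry is weak, use anti-mCherry or anti-RFP with 647 and put LYVE-1 in 488, choosing primaries from different hosts. Don't restain the old slides, as the 555 will remain.

Trial the new panel on one tumour-free node and one known positive, with single-colour controls, before doing the cohort. Tumour area in the control should be near zero. Check positive patches at 20x or 40x, looking especially in the subcapsular sinus for clusters of large nucleated cells, since macrophages can give granular red signal. In immunocompetent mice, follicular dendritic cells may also hold mCherry without metastasis, so if lacy red remains in follicles, stain for CD21/35 and IgD and exclude signal that follows the CD21/35-bright networks.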